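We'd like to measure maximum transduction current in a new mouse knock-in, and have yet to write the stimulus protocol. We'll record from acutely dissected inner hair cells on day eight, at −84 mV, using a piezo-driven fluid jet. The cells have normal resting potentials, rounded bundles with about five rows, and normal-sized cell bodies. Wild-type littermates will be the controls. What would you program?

I'd design it around the fact that your two groups present differently shaped objects to the same probe. A drive that fully engages one shape may engage only part of another, and the force needed for the remainder may be more than it can survive.

Your controls should saturate safely. In the knock-in, some rows will probably be underdriven, and a more vigorous sinusoid may split the bundle before their channels contribute. You could report a normal or reduced maximum where it is really increased.

An excitatory offset can recover current without that damage, although you'll need to confirm it in your line. Begin with five cycles at 50 Hz, then a 100 ms step toward the tallest row, then five identical cycles, leaving several seconds between sweeps. In pilots, try the second burst both during and just after the offset, and fix one timing for both genotypes. Keep the sinusoid below the drive that separates rows, and build the step gently from a quarter of its peak. Finally, divide the second peak-to-peak response by the first. Values above one suggest that the sinusoid alone was leaving current unrecruited.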